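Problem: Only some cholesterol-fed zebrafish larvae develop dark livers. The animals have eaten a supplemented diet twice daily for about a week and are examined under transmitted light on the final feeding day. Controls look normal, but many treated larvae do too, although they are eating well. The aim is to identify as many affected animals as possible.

Remedy: Move treated larvae and controls to clean water and withhold food for about 48 hours before scoring. Opacity builds over those two days, until nearly all responders show it. Scoring immediately, or after just one day, can miss a quarter to a third of them, and richer food does not close the gap. Make sure the fasted controls remain clear, as starvation itself can cause steatosis. This interval has limited support, so check individuals from your stock at 0, 24 and 48 hours, and state the fast's length when reporting.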